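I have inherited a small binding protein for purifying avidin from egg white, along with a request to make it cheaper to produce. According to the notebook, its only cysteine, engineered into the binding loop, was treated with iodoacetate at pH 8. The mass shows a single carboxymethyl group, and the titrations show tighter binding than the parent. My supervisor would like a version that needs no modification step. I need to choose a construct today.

The standard move is to encode the closest natural residue, here glutamate, and its weakness is that it matches only the side chain. That matters when a hit was made by adding a thiol to dehydroalanine. Such a route scrambles the alpha carbon and might shift the loop, so the benefit can belong to a form that cells never make. Had this group been installed that way, I would keep paying for the chemistry until a direct comparison justified stopping.

The notebook says iodoacetate, though. That is a simple substitution at sulfur, with no bond to the alpha carbon broken. The residue started as L-cysteine and is still L, just as glutamate will be. There is no hidden D population for me to account for.

I will order the glutamate mutant today. Carboxymethylcysteine is somewhat longer and more acidic, so I will run the normal binding titration against the parent and the modified stock. If the affinity is good enough for the purification, I will move production over.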